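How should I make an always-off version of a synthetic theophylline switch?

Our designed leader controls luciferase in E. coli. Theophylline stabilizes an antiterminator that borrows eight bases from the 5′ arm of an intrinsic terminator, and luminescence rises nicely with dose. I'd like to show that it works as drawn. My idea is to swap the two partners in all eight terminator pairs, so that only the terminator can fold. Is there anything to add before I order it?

Best answer: Order a series, because your eight-pair mutant could glow constantly. As few as four swaps at the loop end can weaken a terminator even though its pairing, GC content and U-tract are unchanged. Folding software cannot rule this out.

Swap one pair, then two, then three and onward, starting at the loop end of the shared stretch. Make a second series from its other end. Skip nothing, since only two or three swaps may work.

Above all, clone every variant and the parent again without the aptamer and the antiterminator's upstream strand. This tests the terminator alone. Calculate readthrough as (F − B)/(C − B), where F is that clone's luminescence, B is cell background and C comes from a matched reporter with no terminator. Keep variants that stay near the parent, considering replicate scatter and your induction range.

Then assay the complete switches with and without theophylline. The smallest retained variants that stay dark in both conditions support your design, especially if both series agree. Tolerance is known from just one terminator, so let these controls set your limit.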